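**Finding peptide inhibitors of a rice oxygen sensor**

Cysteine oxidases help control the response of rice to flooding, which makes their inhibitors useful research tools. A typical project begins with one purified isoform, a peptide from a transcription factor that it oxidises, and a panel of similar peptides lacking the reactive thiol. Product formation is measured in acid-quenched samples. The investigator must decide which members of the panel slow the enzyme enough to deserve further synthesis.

The most consequential choice is which peptide reaches the enzyme first. Convention gives the candidate a head start to accommodate slow binding. In Arabidopsis PCO4, however, such treatment with an unreactive mimic can accelerate the subsequent reaction several-fold, turning inhibition into apparent activation. A lingering, more active conformation is the suggested explanation. Enzyme held with vehicle undergoes no equivalent change and therefore supplies no correction.

Candidate and substrate should accordingly be delivered together, with preincubation examined separately. Because the effect rests on evidence from a single enzyme and mimics of one substrate, begin by taking a few rice candidates through both arrangements.

Prepare two solutions at twice their final strength, one containing enzyme, Fe(II) and ascorbate, and the other substrate and TCEP. Place the candidate in the substrate solution for the primary measurement and in the enzyme solution for the comparison. Provide vehicle and unrelated-peptide controls for each. After six minutes at 25 °C, combine equal volumes. Suitable starting conditions in the final reaction are 0.1 µM enzyme, 20 µM Fe(II), 1 mM ascorbate, 20 µM substrate, 5 mM TCEP and 200 µM candidate, at pH 8.

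Withdraw samples into formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Accelerated reactions curve early, so select each linear interval individually. For each arrangement, calculate

R = rate with candidate / rate with vehicle.

Inhibition is indicated when simultaneous delivery puts R below one by more than control variation, and is confirmed by a dose-response curve obtained the same way. Values near unity do not exclude binding, since residual enhancement may offset inhibition.

An R that falls with preincubation suggests slow inhibition. One that rises suggests priming, which should be judged against the unrelated peptide. Absolute rates from freshly diluted enzyme help separate true activation from protection against decay. Where the two arrangements agree, conventional preincubation remains acceptable.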